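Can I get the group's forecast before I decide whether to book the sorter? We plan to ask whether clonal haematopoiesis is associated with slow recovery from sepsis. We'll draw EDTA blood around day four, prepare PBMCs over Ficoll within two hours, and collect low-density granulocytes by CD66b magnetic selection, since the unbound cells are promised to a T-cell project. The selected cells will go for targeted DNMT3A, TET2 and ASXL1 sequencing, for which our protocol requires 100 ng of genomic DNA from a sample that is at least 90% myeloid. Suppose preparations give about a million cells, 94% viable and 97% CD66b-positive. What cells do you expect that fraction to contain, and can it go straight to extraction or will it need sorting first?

Around day four of sepsis, I expect plenty of granulocytes to float with the mononuclear cells. Emergency production releases buoyant immature neutrophils, and activation lowers the density of mature ones. CD66b selection should collect both, giving myelocytes, metamyelocytes, bands and segmented neutrophils in proportions that vary between patients.

The antibody cannot distinguish those stages, and it also captures eosinophils. That would matter for a functional assay, but every one of these cells is myeloid, which is all the protocol asks. Immature and mature neutrophils both descend from the stem cells carrying any DNMT3A, TET2 or ASXL1 mutation, so I see little reason to separate them.

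What could make 97% overstate the myeloid share of the DNA? Monocytes might bind antibody through Fc receptors or stick to granulocytes, but they are myeloid too. Platelets and mature red cells contribute no nuclear DNA. Lymphocytes or erythroblasts hidden in aggregates would dilute the sample, but contamination would have to rise from about three nuclei in a hundred to more than ten. That would take substantial clumping, which I do not expect from promptly processed EDTA blood at this viability. Dead cells can stain nonspecifically, yet the dead 6% are probably mostly neutrophils, the most fragile cells present, and their DNA still counts.

Quantity looks comfortable. A million diploid cells contain about 6 micrograms of DNA, so even 10% recovery gives six times the requirement. The beads should be removed during routine extraction. A 3% admixture of unmutated cells would move a variant fraction of 2% to about 1.94%, which is well within ordinary sampling noise. Sorting would lose fragile cells for almost no gain in detection.

My forecast is a mixture of immature and activated mature neutrophils, with a few eosinophils and monocytes, comfortably above 90% myeloid. I would send it straight to extraction and leave the sorter unbooked. My only precaution would be to lyse or freeze the pellet promptly, before the cells die and clump. I am very confident about suitability for sequencing, and much less sure of the balance of maturation stages in any one patient.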